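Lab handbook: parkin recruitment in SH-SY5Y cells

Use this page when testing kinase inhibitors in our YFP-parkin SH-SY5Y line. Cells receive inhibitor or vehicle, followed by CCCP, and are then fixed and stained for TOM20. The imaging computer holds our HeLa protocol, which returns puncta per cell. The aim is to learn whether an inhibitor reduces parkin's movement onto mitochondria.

1. Inspect control images and masks first, because these cells often form one or two large puncta that size filters can reject.
2. If puncta are few and large, replace the HeLa count, even when CCCP raises it. Partial inhibition can shrink and dim puncta without removing them.
3. Sum punctum area per cell to capture shrinkage.
4. Divide mean punctum fluorescence by the same cell's remaining cytoplasmic mean to capture dimming while allowing for expression.
5. Report the fraction without puncta, since those cells have zero area and no ratio.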